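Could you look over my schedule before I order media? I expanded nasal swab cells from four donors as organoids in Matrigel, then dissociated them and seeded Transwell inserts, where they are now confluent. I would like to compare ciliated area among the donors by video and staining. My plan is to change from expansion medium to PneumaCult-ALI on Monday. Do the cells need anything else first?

A hasty answer would see nasal swab cells and add four days in growth-factor-free Advanced DMEM/F-12, delaying you for no reason. That step is meant for intact nasal organoids in Matrigel, which mostly remain solid and probably have no room for their inward-facing cilia until a lumen opens. Even there, results differ between labs, so test it against a direct switch if you ever differentiate in domes.

Your cells are now monolayers on inserts. Their apical surface already faces open space, so go ahead on Monday.

Confirm that each layer is intact, remove the apical medium, and put complete PneumaCult-ALI, with its supplements, heparin and hydrocortisone, in the lower chamber only. Feed every other day and rinse away mucus as it accumulates. Allow roughly three to four weeks for ciliation.

Film all donors at the same time after airlift, using fields chosen in advance, and confirm coverage by acetylated tubulin staining. Keep the whole comparison on inserts, because three-dimensional cultures retain more basal cells.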